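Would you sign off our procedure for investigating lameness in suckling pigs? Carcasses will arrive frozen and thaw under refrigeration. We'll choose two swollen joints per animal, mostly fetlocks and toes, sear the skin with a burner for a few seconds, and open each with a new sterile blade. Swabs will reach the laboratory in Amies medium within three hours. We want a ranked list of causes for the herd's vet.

Many reviewers would ask about organisms dying in transit, but three hours in transport medium takes care of that.

What holds me up is the assumption that an irregular surface becomes sterile because it has been briefly exposed to something lethal. A treatment kills only where it reaches. Life in the crevices can persist, get picked up on the way through, and appear to belong to the interior.

On a piglet those hiding places are probably hair and skin folds, and freezing may also help bacteria penetrate the skin. Searing alone leaves mixed flora in more than half of samples, and fetlocks and toes are the most troublesome sites. Your ranking could put Staphylococcus hyicus too high while losing real pathogens in the overgrowth.

I'd sign after two amendments. Once the dirt is off, disinfect with 70% alcohol, allow it to evaporate, put the bottle and wipes well away, and only then flame for 2–4 seconds. Mixed growth seems to drop by roughly half, although the evidence isn't strong.

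Because plenty remains, start each animal with a normal-looking opposite joint, where available. Track mixed cultures separately for controls and affected joints, and by joint type. Rank highest the known pathogens that grow pure, in moderate or profuse amounts, from joints with lesions and are uncommon in the controls.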